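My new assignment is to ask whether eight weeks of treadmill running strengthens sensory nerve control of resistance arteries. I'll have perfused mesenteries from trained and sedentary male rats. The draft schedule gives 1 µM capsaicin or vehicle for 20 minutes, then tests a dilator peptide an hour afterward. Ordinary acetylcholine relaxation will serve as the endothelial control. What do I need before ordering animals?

I need extra beds for measuring the nitric oxide (NO) component. Calcitonin gene-related peptide released by capsaicin leaves the endothelium making almost no NO in response to acetylcholine after an hour. Total relaxation hides this because a prostanoid fills in. If training increases my peptide's NO-dependent action, I could mistake that for stronger nerves.

Both exercise groups therefore need capsaicin and time-matched vehicle beds, tested at the peptide's time point. They'll get 10 µM indomethacin, started 15 minutes ahead and maintained, then 70 mM KCl in place of equimolar sodium, then one minute of 100 nM acetylcholine. I'll divide the pressure fall by the KCl-induced rise.

Matching responses let me keep the draft. A smaller response calls for two minutes of 300 nM SNAP, an NO donor, with normal relaxation pointing to the endothelium.

For that outcome, I'll budget for denervation with 10% phenol in ethanol on the superior mesenteric artery for 20 minutes under anesthesia, compared with saline shams after seven days. Phenol hits sympathetic fibers too. I'll credit training with a neural effect only after this independent confirmation.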